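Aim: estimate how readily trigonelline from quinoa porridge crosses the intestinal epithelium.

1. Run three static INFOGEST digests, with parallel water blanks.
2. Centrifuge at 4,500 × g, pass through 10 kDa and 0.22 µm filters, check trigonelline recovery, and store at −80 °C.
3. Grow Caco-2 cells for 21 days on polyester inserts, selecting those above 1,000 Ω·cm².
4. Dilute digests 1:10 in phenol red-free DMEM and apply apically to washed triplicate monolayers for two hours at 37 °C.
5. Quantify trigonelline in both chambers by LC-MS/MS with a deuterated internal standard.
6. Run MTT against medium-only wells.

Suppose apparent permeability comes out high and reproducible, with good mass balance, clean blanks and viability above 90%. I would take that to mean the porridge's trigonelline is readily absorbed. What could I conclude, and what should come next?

Trigonelline is a small, very polar zwitterion, so it should diffuse poorly through lipid membranes. High apparent permeability could reflect a carrier, but it could also reflect passage between cells whose junctions have loosened. The reading depends on whether these controls can tell the two apart.

Several other explanations are unlikely. The deuterated standard should correct for ion suppression, clean blanks argue against interference from the reagents or medium, and good mass balance leaves little room for metabolism or binding to plastic. Filtration losses are checked directly. Digestion of the monolayer by residual proteases is also improbable, because the 10 kDa filter should retain them.

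That filter does, however, pass free bile salts, fatty acids and some quinoa saponins. A standard INFOGEST digest contains about 10 mM bile salts, leaving up to roughly 1 mM after dilution. The cells may tolerate this, but saponins also disturb cholesterol-rich membranes, and the mixture could increase leakage without killing anything. Results differ between labs on whether digests filtered and diluted this way actually do so. Caco-2 monolayers lack the protective mucus of the intestine. Resistance above 1,000 Ω·cm² describes the barrier only before exposure, while MTT measures metabolic activity, which can remain normal with junctions open. The water blanks contain no quinoa and do not test for leakage. A consistently leaky monolayer would therefore give exactly the result described, including its reproducibility and mass balance.

The supportable conclusion is that trigonelline crosses digest-treated monolayers, with a substantial risk that the rate overstates passage through intact epithelium. It is fairly certain that this design cannot exclude leakage, although whether leakage occurs is unknown. The next run should make two additions. First, include Lucifer yellow with the digest and measure its flux in the same wells, against medium-only wells and a preset limit. Second, test pure trigonelline at the same concentration in medium alone. If marker flux stays low and the two trigonelline permeabilities are similarly high, ready absorption becomes a reasonable prediction for the fraction released from the porridge.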